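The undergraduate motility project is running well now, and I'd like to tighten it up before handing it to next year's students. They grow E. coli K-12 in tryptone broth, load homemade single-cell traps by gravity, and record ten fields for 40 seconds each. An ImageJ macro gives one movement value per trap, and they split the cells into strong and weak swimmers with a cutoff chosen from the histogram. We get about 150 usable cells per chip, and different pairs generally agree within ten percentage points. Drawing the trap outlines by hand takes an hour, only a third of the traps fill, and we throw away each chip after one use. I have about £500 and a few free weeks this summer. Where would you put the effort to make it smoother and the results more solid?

I'd put most of the effort into validating the strong/weak split and automating the trap outlines. Agreement within ten points is about what counting 150 cells allows, since each estimate carries up to eight points of sampling uncertainty at 95% confidence. But everyone could share a bias: in cell-sized traps, good swimmers can alternate between vigorous motion and long slow spells, so one 40-second score may overcount weak swimmers.

To check, record a few fields for several minutes and plot each trap's intensity standard deviation in sliding 5-second windows, divided by an empty trap's. If cells switch levels, report persistently weak, switching and persistently strong fractions, and lengthen recordings until the weak fraction stops falling. Otherwise, keep one value per trap.

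Either way, replace the histogram judgement with a fixed rule. Record a nonmotile control, such as a motA mutant or killed cells, and a healthy reference culture on three separate days. Use these to set the nonmotile floor and strong/weak boundary, checking against about 100 clips scored blind by eye. Fix illumination, frame rate and harvest density (OD600 around 0.5 at 30 °C), and have students report the distribution and recording length too.

Draw one master set of outlines, then have the macro align it to each field's average projection using two clicked landmarks or template matching. Check it against a few hand-drawn datasets. That should turn the hour into minutes.

I'd leave filling largely alone. With random loading, a third occupied is reasonable, and pushing higher adds doubles. Record more fields if you want more cells. Keep the chips disposable too, because cleaning risks carryover and altered surfaces.

Spend the money on control strains, a backup drive and materials for a batch of chips. Finally, freeze single-use starter stocks and have a newcomer test your protocol, with an example dataset and its expected answer.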